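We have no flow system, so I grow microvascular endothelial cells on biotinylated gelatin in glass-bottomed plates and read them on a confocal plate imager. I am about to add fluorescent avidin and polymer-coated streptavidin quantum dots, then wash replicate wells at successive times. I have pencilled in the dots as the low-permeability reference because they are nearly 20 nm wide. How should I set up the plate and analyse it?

Use phycoerythrin-NeutrAvidin as your slow reference. It shares avidin's junctional route, so its greater size should slow it. The dots appear to cross the cells themselves and may give about four times avidin's apparent permeability even with sound junctions.

First use cell-free wells to confirm linear fluorescence and ample binding capacity, and calibrate intensity against known bound amounts. Add about 0.1 µM tracer in 1% albumin, then wash and image wells at two-minute intervals over twenty minutes. Calculate P = (dq/dt)/C₀, where q is the captured amount per area and C₀ is the applied concentration.

Next, compare the deposits with cell borders and nuclei. A haze across cell bodies suggests transcellular passage, while lines and corner spots indicate junctions. A final treatment with 10 nM platelet-activating factor makes protein sites easier to see. Include biotin-free wells, because even confocal imaging struggles to separate captured dots from dots in thin cytoplasm.

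The ratio is uncertain for static cultures and other coatings. Measure yours, and check the glycocalyx with lectin, since a sparse one may increase dot passage.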